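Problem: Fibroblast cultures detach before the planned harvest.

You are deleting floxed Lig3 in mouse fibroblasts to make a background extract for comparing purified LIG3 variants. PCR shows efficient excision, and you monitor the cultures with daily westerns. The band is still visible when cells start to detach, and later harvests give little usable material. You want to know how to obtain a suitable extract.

Likely cause: Detectable protein need not be working ligase. In DT40 cells, joining activity all but disappears two to three days after LIG3 deletion, while the band remains as cells start dying. Your earlier, healthier cultures may already have been suitable.

Remedy: Prepare dialyzed whole-cell extracts daily and record apoptosis. Incubate 0.5 to 2 µg with 50 ng of sticky-ended linear plasmid in ligation buffer containing ATP and magnesium for an hour at 25°C. Deproteinize, run a gel, and compare products/(products + linear substrate) with a control dilution series. Harvest when joining reaches its minimum and before apoptosis increases, regardless of the band.

Confirm that 5 µg is also inactive and that roughly 5 ng of purified wild-type LIG3 restores joining, which argues against a spoiled or inhibitory preparation.

Limits: In DT40, crude extract works because LIG3 supplies most of this activity, even though living cells can repair breaks through LIG1 and LIG4. Experience in other laboratories is mixed. Determine the fibroblast schedule yourself, and use ligase-deficient extracts to check which enzyme your conditions detect.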